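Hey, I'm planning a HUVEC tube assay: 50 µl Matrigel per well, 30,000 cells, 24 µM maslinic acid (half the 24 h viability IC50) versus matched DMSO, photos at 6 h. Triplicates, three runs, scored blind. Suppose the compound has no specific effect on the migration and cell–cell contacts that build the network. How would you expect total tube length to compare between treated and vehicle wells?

My first question is whether 24 µM would kill enough cells to thin the network, because matched DMSO cancels the solvent but not the compound's toxicity. Half the IC50 isn't automatically harmless. With an IC50 of 48 µM and a Hill slope of two to four, I'd roughly estimate a 5–20% loss of viability signal at 24 hours, or about a third with a shallow curve.

However, the photographs come at six hours. Some of that 24-hour deficit probably reflects slower proliferation, which contributes almost nothing to tube formation, and much of any apoptosis would come after the network has assembled. I'd guess at a loss of a few percent to around 10% by imaging. Assuming a 96-well plate, 30,000 cells is generous seeding, so substantially shortening the network should take considerably more damage than that.

I also wonder whether the IC50 transfers between the two assays. Maslinic acid is lipophilic, so moving from serum-containing medium to serum-free medium could raise its free concentration appreciably. Nothing here indicates such a switch, and the dense cells and Matrigel would tend to soak up some compound. I'd simply keep the serum the same.

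With no specific effect, I'd expect total tube length to be close to vehicle, roughly 90–100% of it and probably within assay scatter. A large reduction would be hard to attribute to killing at this dose and time, and a live/dead stain on the same wells at six hours would check that directly.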